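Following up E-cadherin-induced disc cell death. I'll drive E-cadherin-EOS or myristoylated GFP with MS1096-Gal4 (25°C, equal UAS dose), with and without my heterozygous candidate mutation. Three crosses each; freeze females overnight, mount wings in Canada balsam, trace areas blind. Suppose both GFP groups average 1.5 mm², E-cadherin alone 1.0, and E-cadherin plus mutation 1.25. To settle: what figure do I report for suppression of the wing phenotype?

I first want the size of the defect in each background. Without the mutation, E-cadherin removes 1.5 − 1.0 = 0.5 mm², and with it, 1.5 − 1.25 = 0.25 mm². The GFP groups match, so the mutation isn't simply making bigger wings, and equal UAS dose makes Gal4 dilution an unlikely explanation.

I do wonder whether adult area faithfully reflects larval death. Excess E-cadherin could also alter proliferation, cell size or shape, and discs can replace lost cells. Those effects could be substantial, and would matter if I were claiming that apoptosis had halved. But the figure requested describes the wing phenotype, which is measured directly, so they leave it unchanged.

Could cupping distort my tracing? MS1096 drives more strongly dorsally, so wings may curl. However, folds would have to hide 0.25 mm², a fifth of a 1.25 mm² wing, to create this rescue, and I would expect that to be obvious on the slide.

I would report 50% suppression of the E-cadherin-induced reduction in wing area, calculated as (0.5 − 0.25)/0.5. The deficit falls from 33% to 17% of control area. I would attach a confidence interval based on the replicate crosses and the genotype-by-transgene interaction test.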